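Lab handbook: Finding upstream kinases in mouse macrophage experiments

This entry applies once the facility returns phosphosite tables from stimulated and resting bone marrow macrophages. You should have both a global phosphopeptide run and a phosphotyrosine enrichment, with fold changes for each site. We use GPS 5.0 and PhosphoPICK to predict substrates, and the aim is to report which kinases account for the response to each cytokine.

Choose each cutoff by measuring how well it separates kinases. Selecting "high" everywhere can backfire: on human data, GPS 5.0 tyrosine kinase sets grow more alike with tightening, although most other sets grow more distinct. These directions need remeasuring in mouse.

1. Export unfiltered scores for one mouse reference proteome and retain known phosphosites. This gives every comparison the same starting pool.
2. Split the scores by predictor and kinase class, because pooling can hide opposite trends.
3. Build sets at each tool's low, medium and high settings. The GPS false-positive rates are 15%, 9% and 4% for tyrosine, and 10%, 6% and 2% for serine/threonine. The same label in another tool is not equivalent.
4. Calculate the Jaccard index, intersection size divided by union size, for all pairs. Count kinases reaching about 0.5 with any partner at each setting. This count matters most to the decision. Large sets overlap by chance, so compare with pq/(p + q − pq), where p and q are the fractions of sites covered.
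5. Draw the overlapping pairs as a network. Close paralogs can be expected to resemble one another, whereas links between distant families deserve investigation.
6. Count kinases per site at high stringency, bin sites by their number of database listings, and compare adjacent bins with Kolmogorov-Smirnov tests. Rising counts suggest that familiar sites are favoured. This bias might explain rising overlap, but it can also occur without it.
7. If overlap rises with tightening, remove the most connected sites and recalculate. A marked drop points to a shared core.
8. Select the setting with the least overlap and workable coverage. Start from low for GPS tyrosine, medium or high for PhosphoPICK tyrosine, and high for serine/threonine.
9. Report strongly overlapping kinases together, since enrichment cannot resolve them. Do not require agreement between tools, because they agree poorly even on one kinase. Validate important hits experimentally, as separation does not establish accuracy.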